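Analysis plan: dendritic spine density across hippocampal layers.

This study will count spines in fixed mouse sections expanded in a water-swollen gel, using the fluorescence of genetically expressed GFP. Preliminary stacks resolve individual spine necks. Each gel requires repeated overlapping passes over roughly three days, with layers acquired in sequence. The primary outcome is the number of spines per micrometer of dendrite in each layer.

**Sample handling.** Both the expansion water and the imaging water will contain 1% (w/w) EDTP (Quadrol, distinct from EDTA), prepared as 1 g per 99 g. GFP declines with illumination and with time at room temperature, so gentle exposure alone could leave faint spines undercounted in later layers. EDTP brightens GFP and partly protects it. Every water change will include it to prevent washout, and exposure will stay low.

**Validation.** Because support for multiday protection is largely qualitative, neighboring sections will first undergo the full schedule with EDTP, without it, or in a pH-matched control. The last condition accounts for the additive's alkalinity. Some fields will be recorded only at the outset and finish to isolate storage fading.

**Calculations.** Retention will equal final divided by initial background-subtracted intensity, with the baseline taken after equilibration. Dendritic lengths will be divided by the expansion factor measured in the supplemented water.

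**Quality control.** Each run will finish by repeating its first tile. Layer differences comparable to the apparent spine loss in that tile will be reported as inconclusive.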